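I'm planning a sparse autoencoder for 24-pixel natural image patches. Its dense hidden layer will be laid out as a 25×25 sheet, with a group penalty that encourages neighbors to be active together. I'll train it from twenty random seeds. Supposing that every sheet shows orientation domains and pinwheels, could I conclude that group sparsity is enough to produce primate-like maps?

A lucky initialization is the usual objection, and agreement across twenty seeds would answer it.

The harder issue is that your sheet is organized by coactivity, with no requirement that it follow the image. Sorting of that kind can gather similar units into islands while letting quite different islands represent one location.

Because your layer is dense, any island may look anywhere. Pinwheels could thus persuade you that you had reproduced V1 when orientations were thoroughly mixed across the visual field. Topographic ICA, which is only locally retinotopic, does exactly this. For your autoencoder it remains a suspicion.

A sheet represents cortex only if it is smoothly retinotopic, so let visual space decide. Redraw the units with good Gabor fits at their receptive-field centers, without smoothing. For four, five and six orientation classes, measure each class's Kullback–Leibler divergence from an even spread, and compare it with 10,000 random point sets. An average or low value counts against your claim. A high one could just reflect crowding of all the centers, so also shuffle orientations among the fixed centers. Go on to compare pinwheels with V1 only if the clustering exceeds that in the shuffles.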